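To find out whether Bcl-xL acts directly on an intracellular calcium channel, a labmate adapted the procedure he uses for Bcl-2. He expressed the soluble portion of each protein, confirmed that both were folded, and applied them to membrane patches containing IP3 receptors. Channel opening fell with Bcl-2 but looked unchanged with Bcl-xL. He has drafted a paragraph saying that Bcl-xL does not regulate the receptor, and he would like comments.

The conclusion is premature because his construct lacks the C-terminal membrane anchor. Purified Bcl-2 can inhibit IP3R1 without its anchor, but Bcl-xL can lose that ability, so one cannot vouch for the other. Folding settles nothing either, since a truncation can be more stable than the complete protein and still be inactive. I recommend repeating the work as follows.

1. Make full-length Bcl-xL, residues 1–233 for the human protein, with an N-terminal His6 tag. Verify the tail by intact mass or isoelectric focusing, because it can be clipped in bacteria without the tag or an ordinary gel revealing the loss. If it is clipped, purify from inclusion bodies or use cell-free synthesis with nanodiscs.

2. Establish activity on membranes independently. Titrate about 8–500 nM protein against dye-loaded liposomes with 100 nM Bax and 20 nM cBid, dividing each release value by release without Bcl-xL. Expect good protein to halve release at tens of nanomolar. The truncation may need 5–10 µM, so go that high before calling it inactive.

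3. Pick a submaximal IP3 concentration from baseline recordings, starting near 1 µM with 200 nM free Ca²⁺ and 5 mM ATP. Saturating IP3 can conceal inhibition. Also try about 100 nM IP3 to look for sensitization.

4. Record with 0.1, 0.3 and 1 µM full-length protein, alongside vehicle, the truncation and purified anchorless Bcl-2 as the positive control.

5. Test full-length K87D Bcl-xL, which should leave opening near baseline. This mutant is less stable, so first confirm that it still protects liposomes, allowing for severalfold lower potency.

If full-length Bcl-xL and Bcl-2 inhibit while truncated Bcl-xL does not, he can write that the anchor is required in his assay. He needs that direct comparison because the existing channel evidence is thin and reports of sensitization remain unexplained. It will not establish how the anchor works or whether cells need it.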